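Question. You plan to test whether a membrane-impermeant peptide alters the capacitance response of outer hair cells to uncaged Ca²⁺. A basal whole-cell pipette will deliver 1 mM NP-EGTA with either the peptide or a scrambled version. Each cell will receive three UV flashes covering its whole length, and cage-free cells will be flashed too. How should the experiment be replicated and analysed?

Model answer. The obvious concern, an electrical artefact from the UV itself, is covered by the cage-free cells.

Less obviously, the recording tool changes the interior of every cell, and such changes can be mistaken for native behaviour. When Ca²⁺ is timed along a hair cell, whole-cell loading can slow it and invent a directional preference, probably because the pipette keeps supplying chelator. That error, however, concerns a signal travelling from a local source. Here Ca²⁺ is released throughout the cell and no journey is timed. Measuring capacitance and delivering an impermeant compound are just what patching is suited to.

Proceed with whole-cell recording. Interleave the two peptides in cells from several animals, allowing equal time after break-in. Summarise the three flashes as one value per cell, and compare groups with animal included in the analysis.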